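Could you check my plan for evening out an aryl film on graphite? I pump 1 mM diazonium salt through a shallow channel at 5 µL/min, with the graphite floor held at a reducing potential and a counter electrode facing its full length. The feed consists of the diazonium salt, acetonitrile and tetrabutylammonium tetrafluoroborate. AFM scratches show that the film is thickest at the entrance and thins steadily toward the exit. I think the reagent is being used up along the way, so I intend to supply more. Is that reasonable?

Yes, depletion is the sensible reading. Downstream thinning needs a second look when iodide generates the radicals, because that reaction also releases iodine, which can accumulate and trap them before they attach. Your radicals are generated by the electrode, and your feed contains no iodide. There is no source of iodine, so you have no reason to search for a flow that balances mixing against its buildup.

Go ahead and improve the supply. Raise the flow to about 25 µL/min, keeping the potential, concentration and duration unchanged. This delivers five times as much diazonium and thins the depleted layer above the graphite. Measure scratch depths near the entrance, middle and exit, using the same positions as before, and compare the ratio of exit to entrance thickness.

If that ratio moves toward one but the film is still too uneven, increase the flow again or use a more concentrated feed. Some extra growth at the leading edge may remain, because it meets fresh solution first. Once the profile is acceptable, adjust the electrolysis time toward your target thickness.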